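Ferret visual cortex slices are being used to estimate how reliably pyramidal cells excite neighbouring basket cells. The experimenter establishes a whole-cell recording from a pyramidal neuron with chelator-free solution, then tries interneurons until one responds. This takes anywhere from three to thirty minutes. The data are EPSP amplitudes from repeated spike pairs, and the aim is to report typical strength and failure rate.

The pyramidal cell is dialysed throughout the search, so each connection is first measured at a different stage of exchange with the pipette.

Suppose N independent sites release with probability p and quantal size q. The mean response is A = Npq, and the failure fraction is F = (1 − p)^N. If dialysis raises p, A grows and F falls. Greater vesicle depletion also tends to lower mean EPSP2 / mean EPSP1. Pooled values then depend on search time.

However, increasing q also enlarges A and makes fewer responses escape detection. To separate the sources, write A = A0 × f(tpre) × g(tpost), where each time runs from that cell's break-in. Replacing one cell resets only its own clock. Hence, hold the interneuron for at least 45 minutes and patch a fresh connected pyramidal cell, then do the converse separately. Whichever replacement restarts growth identifies the likely clock. Report early and plateau values at matched times on it.

Near doubling is expected in rat layer 5A and stability in layer 2/3, so neither predicts the ferret. Measure its time course in untreated 50-minute recordings.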